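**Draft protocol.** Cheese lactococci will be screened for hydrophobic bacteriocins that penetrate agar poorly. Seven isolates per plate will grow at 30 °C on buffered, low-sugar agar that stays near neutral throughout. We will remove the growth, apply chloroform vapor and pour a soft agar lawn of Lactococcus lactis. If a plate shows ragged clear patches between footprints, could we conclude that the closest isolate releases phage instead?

**Comments.** Lactic acid is the usual suspect with these organisms, but your medium stays neutral. Look instead at the flooding of a surface whose deposits are unsecured. A change of liquid can free bound material and take its activity elsewhere. Weakly crosslinked enzymes on mineral particles, for example, endure routine washing but emerge, still working, in a releasing solution.

Your soft agar might similarly carry bacteriocin away, leading you to report phage and name the wrong isolate.

Certain Bacteroides peptides cause streaks and distant patches despite diffusing poorly, probably through transport during pouring. Whether yours do needs checking, so the patches alone would establish neither agent nor source.

1. Mark footprints and pouring direction, and record all clearing.
2. Retest all seven isolates individually, alongside a producer-free plate.
3. Pour replicates from different sides. Streaks that track the flow would support displacement, while matching gaps on the control would suggest bad overlays.
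4. Credit only isolates that inhibit repeatedly alone, and claim phage only if plaques can be serially propagated.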